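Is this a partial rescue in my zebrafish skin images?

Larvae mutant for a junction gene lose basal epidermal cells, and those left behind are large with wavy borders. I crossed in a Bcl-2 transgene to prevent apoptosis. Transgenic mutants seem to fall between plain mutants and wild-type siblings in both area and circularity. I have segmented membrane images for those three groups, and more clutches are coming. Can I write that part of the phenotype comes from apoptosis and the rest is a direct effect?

Best answer: You first need siblings carrying Bcl-2 without the mutation. Your reading assumes that the transgene leaves morphology alone. In Drosophila gut stem cells, the apoptosis inhibitor DIAP1 can enlarge otherwise normal cells, and bigger cells have wavier borders across genotypes. That evidence is narrow and does not establish the same for Bcl-2 or fish skin, but you can check both effects.

If they occur, either half of your claim could fail. The leftover defect might reflect enlargement by Bcl-2, while the improved circularity might just reflect having fewer huge cells than plain mutants do.

1. Image all four genotypes at the same stage, and confirm that Bcl-2 reduces cell loss.
2. Extract area, circularity (4π × area/perimeter²) and aspect ratio (major/minor axis). Read the last two together, because long, smooth cells also have low circularity.
3. Examine area distributions before shape. Transgenic mutants must exceed Bcl-2-only siblings to support enlargement independent of apoptosis. If both are enlarged alike, you cannot tell.
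4. Plot circularity against area and compute Spearman's correlation for each genotype. If there is no relationship, or the area distributions agree, you can use all cells.
5. Otherwise, pick an area range common to the groups, confirm that sizes inside it are similar, and state the cell counts. Simply subtracting the Bcl-2-only mean may fail, because shape could depend on size more steeply in mutants.
6. Take one median per larva within that range. Use Mann–Whitney tests to compare transgenic mutants with Bcl-2-only fish for a remaining defect, and with plain mutants for rescue.
7. Try other cutoffs, and present the full data too, since enlargement may belong to the real phenotype.

Partial rescue of shape is supported if transgenic mutants still sit clearly between those two groups at equal size. If they instead match plain mutants and stay wavier than Bcl-2-only fish, apoptosis is probably not the main cause. Even then, avoid the word "direct", because other forms of cell death could be involved.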